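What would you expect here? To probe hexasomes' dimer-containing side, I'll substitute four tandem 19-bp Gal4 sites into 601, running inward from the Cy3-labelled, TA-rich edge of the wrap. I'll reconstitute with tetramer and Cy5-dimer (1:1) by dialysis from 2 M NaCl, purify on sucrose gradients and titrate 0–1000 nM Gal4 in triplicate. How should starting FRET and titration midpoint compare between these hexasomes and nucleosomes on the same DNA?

My first thought is that the two should look much alike. On ordinary 601, a hexasome keeps its dimer mainly on the TA-rich side, so your Cy3 would sit beside a Cy5-dimer in both particles. Both would start at high FRET, and their midpoints should be fairly close, since Gal4 has to open a similar stretch of wrapped DNA.

But that depends on the TA-rich side still being there. Four 19-bp sites take up 76 bp, and the distance from the edge of the wrap to the dyad is only about 73 bp. You would be replacing that entire half of 601, including the phased TA steps that make it bend readily and favour the dimer. Gal4 repeats are not designed to preserve that pattern, and you would also lose much of the sequence that positions the tetramer.

The single dimer therefore has no reason to prefer the labelled side, and may well favour the untouched half. I'd expect a mixture of orientations and probably shifted positions. The sucrose gradient can separate hexasomes from nucleosomes, but it won't give you one orientation.

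Hexasomes with the dimer on the far side would have a loose Cy3 end and little FRET before any Gal4 was added. Their average starting FRET should thus be lower than that of nucleosomes, which have a dimer on each side, although poor positioning could lower the nucleosome signal too. The hexasome titration would probably have a small amplitude, and its midpoint would reflect whichever particles gave FRET, with four sites at different depths contributing. I couldn't predict that midpoint reliably or assign it to a defined side.

So the expected match doesn't hold for this DNA. Use one Gal4 site in the outer wrap, at roughly positions 8–26, keep the inner TA steps intact, and confirm orientation by exonuclease III mapping or footprinting before titrating.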